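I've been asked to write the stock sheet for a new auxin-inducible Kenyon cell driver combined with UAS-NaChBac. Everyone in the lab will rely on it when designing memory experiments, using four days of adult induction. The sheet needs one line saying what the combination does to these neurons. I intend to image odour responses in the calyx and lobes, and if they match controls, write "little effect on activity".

That line could mislead everyone. In Kenyon cells, this excitability tool, induced for four adult days, leaves calyx and lobe calcium looking normal while sharply reducing spiking and impairing learning. The sheet needs spike number against injected current, from in vivo somatic whole-cell recordings at day four. I'll run matching steps in auxin-fed controls lacking NaChBac and score only fast, narrow spikes, leaving out plateaus. If patching falls through, weak cell-body odour responses would flag a deficit, but ordinary ones wouldn't clear the stock. The firing entry stays blank until I've measured it.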